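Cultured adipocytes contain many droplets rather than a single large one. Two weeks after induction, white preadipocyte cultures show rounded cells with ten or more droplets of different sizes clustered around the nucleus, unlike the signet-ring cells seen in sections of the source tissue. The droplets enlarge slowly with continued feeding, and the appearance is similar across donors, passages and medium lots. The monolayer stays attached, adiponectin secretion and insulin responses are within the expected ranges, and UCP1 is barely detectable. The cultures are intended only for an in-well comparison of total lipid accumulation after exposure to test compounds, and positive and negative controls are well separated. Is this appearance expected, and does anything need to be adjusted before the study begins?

Yes, this appearance is expected, and nothing needs adjusting. White preadipocytes differentiated on a flat surface almost always contain multiple droplets at two weeks. The signet-ring shape in tissue reflects much longer lipid storage and droplet fusion in a three-dimensional setting, and the slow enlargement you see is the same process at an earlier stage.

Multiple droplets alone do not make these cells brown or beige. Barely detectable UCP1, normal adiponectin secretion and normal insulin responses all support a functional white adipocyte culture. With consistent results across donors and well-separated controls, you already have the evidence that matters for comparing total lipid accumulation.

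Go ahead with the current protocol and keep the endpoint on a fixed day. I would not extend the culture or add fatty acids to make the cells look more like tissue, since fuller cells detach more readily and extra lipid loading could narrow your assay window. Spheroids or cultures of isolated mature adipocytes would be worth the effort only if a later question depended on large, unilocular cells.

For the readout, use a measure of the whole well, such as integrated Nile Red or BODIPY fluorescence or extracted Oil Red O. Droplet counts are a poor substitute, because fusion can lower the number without changing the amount stored. Record a nuclear count alongside the lipid signal, so that a toxic compound is not mistaken for one that reduces accumulation. Keep the vehicle concentration equal in all wells, ideally at 0.1% or less for DMSO, and run at least triplicate wells with positive and negative controls on every plate. Expressing results relative to each donor's own vehicle control will make donors easier to compare.

It is worth saving a few images of the present cultures as a reference for what a good batch looks like during the study.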